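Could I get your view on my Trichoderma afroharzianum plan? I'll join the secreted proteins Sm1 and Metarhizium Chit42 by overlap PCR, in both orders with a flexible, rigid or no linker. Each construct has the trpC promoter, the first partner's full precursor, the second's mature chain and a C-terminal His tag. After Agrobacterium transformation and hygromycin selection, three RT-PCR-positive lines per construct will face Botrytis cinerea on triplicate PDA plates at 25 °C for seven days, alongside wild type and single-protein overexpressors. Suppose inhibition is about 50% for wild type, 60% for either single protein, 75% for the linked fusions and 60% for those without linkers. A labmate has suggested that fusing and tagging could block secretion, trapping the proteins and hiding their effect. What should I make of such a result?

Secretion starts with the N-terminal signal peptide, which directs the growing chain into the endoplasmic reticulum. Each of your constructs keeps that signal from the first partner, both partners normally pass through this pathway, and a small C-terminal His tag is not a retention signal. So I'd expect the fusions to be exported.

Could trapping still be hiding their effect? If so, the fusion lines should sit near wild type, at 50%. Your linked fusions reach 75%, and a chitinase has to get outside to attack the Botrytis wall. Any partial retention would tend to understate their activity, so it wouldn't explain that advantage.

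I'd take the result at face value, provided it holds across the three independent lines per construct. Linked fusions add about 25 percentage points of inhibition, against 10 for either single protein. Direct joining gives no advantage over a single protein, plausibly because the domains need room to fold and work. The linked constructs make the better antagonists on these plates, and I'd carry those forward.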